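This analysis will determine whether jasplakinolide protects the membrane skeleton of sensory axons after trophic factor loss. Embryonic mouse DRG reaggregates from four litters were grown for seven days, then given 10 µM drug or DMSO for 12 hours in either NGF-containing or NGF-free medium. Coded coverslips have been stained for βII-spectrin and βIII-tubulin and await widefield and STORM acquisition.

Score spectrin occupancy and periodicity as separate primary outcomes. Expect deprivation to lower only periodicity, and expect the drug to retain it in most places while creating spectrin gaps. Analyzing stained regions alone would therefore overstate rescue.

Identify axons from tubulin, about 3 mm or more from the somata, since healthy proximal segments appear less ordered. Compute occupancy as the spectrin-positive share of centerline length, and periodicity as the autocorrelation difference between 190 and 95 nm. Support for these expectations is limited, so confirm the sampling zone and drug-induced loss in the NGF-containing groups.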